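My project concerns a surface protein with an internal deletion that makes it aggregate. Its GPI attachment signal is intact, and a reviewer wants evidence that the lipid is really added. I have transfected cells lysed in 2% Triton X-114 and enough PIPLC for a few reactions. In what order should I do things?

The usual first move is to partition native lysate, but aggregation can strand anchored molecules in the water phase. Begin instead by adding an equal volume of 6 M guanidine hydrochloride for 45 minutes. Dilute about sixfold with Triton X-114 buffer and separate at 37°C.

Hold back the enzyme until you have removed the upper phase, since 0.5 M guanidine risks a false negative. Bring each 50 µL detergent phase to 600 µL with 0.1% Triton X-114, then digest and repartition. Look for a weaker detergent band than in a mock digest.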